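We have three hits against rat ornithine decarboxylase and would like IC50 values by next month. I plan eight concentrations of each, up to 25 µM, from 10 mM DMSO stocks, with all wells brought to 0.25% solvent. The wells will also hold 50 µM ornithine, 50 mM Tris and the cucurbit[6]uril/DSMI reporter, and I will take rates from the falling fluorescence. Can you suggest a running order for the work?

Get DMSO down to about 0.005% in the solution you read. The solvent takes DSMI's place in cucurbit[6]uril, costing half the fluorescence near 0.056% and about four fifths at your level. Equalising it across the plate simply compresses every trace.

Reaching 25 µM within that limit would require a 500 mM stock, so try dissolving the hits in water. Failing that, run the reactions without reporter, dilute timed samples at least 50-fold into it and read straight away.

Before committing compounds, titrate DMSO from zero to 0.25% against dye alone and against the complex, with and without saturating putrescine. The suggested limit is not widely validated, so let your own result set the dilution. Try 10 mM Tris if the pH holds, as it should widen the window, although DMSO will still compete.

Next, choose enzyme amount and timing using putrescine standards with matched substrate and solvent. Even complete conversion gives only 1 µM after dilution, and raising ornithine would inflate competitive IC50 values.

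Finally, confirm that each hit leaves the reporter bright without enzyme, then collect your curves.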